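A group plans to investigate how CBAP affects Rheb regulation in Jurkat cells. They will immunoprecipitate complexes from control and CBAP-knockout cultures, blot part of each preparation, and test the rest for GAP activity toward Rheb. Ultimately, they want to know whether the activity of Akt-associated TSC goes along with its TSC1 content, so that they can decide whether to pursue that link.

**1. What would most people try first, and why does it fall short?**

Most would precipitate TSC2, since it carries the GAP domain. But that samples TSC from the whole cell. In Jurkat cells, subunit pulldowns show the same composition with or without CBAP, even though the knockout has more TSC1 in its Akt pulldowns. The group could abandon the link without ever examining the relevant complexes separately.

**2. How should they prepare the material?**

They should start with 5 mg of lysate in 1% Triton X-100 and 1% deoxycholate, and precipitate with pan-Akt, running IgG in parallel. One portion is blotted for Akt, TSC2 and TSC1. A higher TSC1/TSC2 ratio with unchanged TSC2/Akt establishes that this pool differs in composition.

**3. Which activity should they compare with that ratio?**

They need the GAP activity of the same Akt pulldown, with an Akt pulldown from TSC2-knockout cells supplying the background. They should subtract that background, express activity per recovered TSC2, and pursue the link if activity reproducibly shifts along with the TSC1/TSC2 ratio.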